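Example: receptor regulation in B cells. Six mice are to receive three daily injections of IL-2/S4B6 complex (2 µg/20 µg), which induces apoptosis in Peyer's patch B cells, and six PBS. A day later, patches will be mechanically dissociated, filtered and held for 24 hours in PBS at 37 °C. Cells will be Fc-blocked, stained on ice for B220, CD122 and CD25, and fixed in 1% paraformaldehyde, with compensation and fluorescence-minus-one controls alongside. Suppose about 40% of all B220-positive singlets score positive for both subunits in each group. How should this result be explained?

The first consideration is how many cells will be alive at staining. Peyer's patches are rich in germinal centre B cells, which begin dying within hours of losing their tissue support, even in complete medium. PBS provides no glucose, amino acids or survival factors, while 37 °C keeps energy demand high. Reserves will run down within hours, against a hold of 24 hours. As a rough estimate, well over half the B cells, and possibly nearly all, will be dead or dying in both groups. Cells made apoptotic by the treatment will be swamped by this loss.

Cells with leaky membranes take up antibodies non-specifically and become more autofluorescent, so they appear positive in several channels together. They can still pass a B220 singlet gate, and the panel has no viability dye. Fc block does not prevent this uptake, and fluorescence-minus-one controls cannot reveal it because they omit the antibody that sticks. Fewer than half the events need to behave this way to produce the result, which is well within the expected death. Genuine CD25 and CD122 co-expression would be expected on roughly a few percent of control B cells at most.

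Any real induction is also unlikely to survive the hold. IL-2 receptor subunits turn over within hours, and the responding cells may be the first to die.

The matching 40% is therefore best explained as non-specific staining of cells killed by the warm PBS incubation. It establishes neither widespread co-expression nor a lack of treatment effect. The experiment should be repeated with patches kept cold in buffer containing serum or BSA and stained within an hour or two of harvest. A fixable viability dye should be applied before fixation, ideally with an apoptosis marker, and receptor levels compared on live B220-positive singlets, with the dead fraction reported separately.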